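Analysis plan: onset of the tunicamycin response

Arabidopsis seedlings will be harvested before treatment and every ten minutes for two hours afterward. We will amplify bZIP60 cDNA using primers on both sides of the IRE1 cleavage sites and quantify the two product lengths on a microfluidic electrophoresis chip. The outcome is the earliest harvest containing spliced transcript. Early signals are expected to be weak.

Taking the first visible short product as onset could date splicing too early, since PCR can generate that product from unspliced bZIP60 before any chip is loaded. We will therefore measure our own background on every chip, using identically amplified genomic DNA replicates matched for unspliced input. Their mean spliced-size signal will be subtracted, and onset will be the first remainder exceeding three background standard deviations. If dilutions show that the unspliced signal saturates, we will replace percentages with background-corrected copies from a spliced RNA standard curve. Earlier, undetectable splicing remains possible.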